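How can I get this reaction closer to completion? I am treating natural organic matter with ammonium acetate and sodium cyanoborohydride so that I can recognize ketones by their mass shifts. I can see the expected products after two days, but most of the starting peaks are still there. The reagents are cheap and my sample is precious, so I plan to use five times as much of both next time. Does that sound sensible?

I would not commit your sample to that. Extra reagent does not simply level off in this system. Beyond an optimum, the nitrogen-containing signal drops, by roughly half for a fivefold overshoot. Extracted nitrogen drops too, so ionization alone is unlikely to explain it. Nobody knows the cause, and the evidence is slim, so test small portions first.

Work out millimoles of oxygen (sample milligrams × oxygen mass fraction ÷ 16). Compare 10 equivalents of ammonium acetate and 2 of cyanoborohydride against one fifth and five times those amounts, with replicate reagent-free controls. Give them all 48 hours, and do the acidic workup in a fume hood because of hydrogen cyanide. Use whichever dose gives both the largest nitrogen-containing signal share and the most extracted nitrogen.

Then use time to push conversion. A week might take you from about a third to about half, while carbon recovery slips and your list of ketone-bearing ions grows only modestly. Surviving peaks are normal anyway, since they hold ketone-free isomers as well as unreacted ketones. Report an approximate lower bound.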